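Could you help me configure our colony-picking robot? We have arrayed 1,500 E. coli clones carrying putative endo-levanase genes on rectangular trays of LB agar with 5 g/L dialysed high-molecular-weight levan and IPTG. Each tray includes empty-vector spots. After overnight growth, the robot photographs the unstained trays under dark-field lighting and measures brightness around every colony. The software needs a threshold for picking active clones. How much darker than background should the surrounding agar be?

Set thresholds in both directions. Under dark-field lighting, clear agar looks dark and cloudy agar looks bright. Partial digestion can make levan agar cloudier, so a robot seeking only dark zones could skip very active clones.

1. Mask each colony and measure brightness in concentric bands. Averaging the whole area could let a clear centre cancel its turbid rim.
2. Flag any clone with a band outside the range seen around empty-vector spots on that tray. Store bright and dark zones separately.
3. For several clones of each appearance, cut plugs beneath the growth, inside the zone, at its edge and far away. Sample the controls too.
4. Melt the plugs at 100°C and run 0.5 µL of each by silica thin-layer chromatography beside levan, fructose, sucrose, 1-kestose and nystose.
5. Stain for sugars. Intact levan remains at the origin, while an oligosaccharide ladder missing from distant and control agar supports endo-cleavage.

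The evidence for these appearances is narrow, and your enzymes or levan may behave differently. Complete this check on one tray before saving the picking rule.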